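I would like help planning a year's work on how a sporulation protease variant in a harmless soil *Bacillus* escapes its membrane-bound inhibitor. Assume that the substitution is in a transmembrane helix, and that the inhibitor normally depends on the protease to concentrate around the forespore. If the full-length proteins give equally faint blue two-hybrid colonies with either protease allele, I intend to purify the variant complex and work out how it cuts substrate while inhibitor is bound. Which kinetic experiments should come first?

Find out whether the inhibitor still reaches the variant protease before you commit to kinetics. Your project assumes a bound complex, and faint colonies are insufficient evidence for one.

The precedent comes from cell division. Helix substitutions in *Bacillus subtilis* FtsW weaken association with YneA's transmembrane segment and remove visible recruitment of overexpressed YneA, yet the full-length two-hybrid colour looks no weaker. A sporulation inhibitor may or may not share this behaviour. You do not need an explanation for the misleading colour to choose your next experiment.

Begin by placing the substitution at the native locus. Image fluorescent inhibitor with an independent forespore membrane marker in wild-type and variant cells, matching sporulation stage and expression conditions. Blot to establish that the fusion is intact and similarly abundant. If the forespore membranes are normal and the protease is in place, but the inhibitor is dispersed, recruitment has failed.

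Next, make truncations or domain swaps to identify the portion of the inhibitor sufficient for localization. Keep a fragment that localizes even if it no longer inhibits cleavage. YneA's segment does not block division and is still the probe that reveals its binding defect.

Provided your fragment is stable and localizes by itself, try it in the two-hybrid assay against both proteases. Run full-length inhibitor and negative controls under the same conditions. Confirm any reduction by co-immunoprecipitation from sporulating cells or by split GFP.

If you use overexpression for these tests, check escape at natural inhibitor levels too, since that is the process you want to explain.

Should localization disappear and fragment binding fall, spend the year on impaired recruitment and the helix contact. Should recruitment persist, go ahead with purification and compare cleavage with and without inhibitor to examine activation and tolerance.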